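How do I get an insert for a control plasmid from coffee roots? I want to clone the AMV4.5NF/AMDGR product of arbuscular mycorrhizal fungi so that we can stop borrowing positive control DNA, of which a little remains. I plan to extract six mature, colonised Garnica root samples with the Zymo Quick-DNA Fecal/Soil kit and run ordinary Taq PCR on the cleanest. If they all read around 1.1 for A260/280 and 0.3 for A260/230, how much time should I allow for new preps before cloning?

Best answer: Don't schedule new preps yet. Kit extracts of mature, colonised Garnica roots give that product at those ratios, so selecting by absorbance would cost you usable templates. Moving to CTAB/phenol–chloroform would set you back, since in these roots it gives slightly better ratios but no band at the same nominal input.

Amplify each extract neat and at 1:10, 1:50 and 1:250. Duplicate the series, adding some borrowed control DNA as a spike to reveal inhibition. The spike alone must amplify, and a tube without template must stay blank.

A band near 300 bp in an unspiked tube identifies your template and working dilution. If there is no such band and the spike is suppressed, clean up or re-extract, diluting further first only when suppression persists at 1:250. If only spiked tubes amplify and even neat extract leaves them unaffected, target is scarce or absent, so check colonisation and extract again.

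Sequence one unspiked band to confirm its identity, then purify that product and clone it.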